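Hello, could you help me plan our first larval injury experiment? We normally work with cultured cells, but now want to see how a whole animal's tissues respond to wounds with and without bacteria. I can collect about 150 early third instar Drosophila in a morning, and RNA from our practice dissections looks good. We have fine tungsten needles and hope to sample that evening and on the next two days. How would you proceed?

Most people would start by puncturing the larvae in a little PBS. Unfortunately, their bodies are under pressure, and gut and fat body commonly escape into the buffer, costing you samples. Wound them beneath mineral oil so that the organs remain inside.

Begin with a small rehearsal, since the case for oil rests on hands-on experience alone. Tally protruding organs after cooling and live animals the following morning, then size your collections accordingly.

For each group, put 50 µL of oil on parafilm stacked about eight deep. Coat rinsed larvae destined for infection with a short dip in concentrated bacteria, piloting the dose for your species, and only then place them in oil. The sterile wound and unwounded groups skip the dip. Make one lateral puncture in abdominal segment 7 or 8 with a tip near 1 µm. Keep all groups in their pools on ice for ten minutes, then provide fresh food.

Sample all three groups each time, choosing wounded larvae with dark clots and no extrusion. Establish infection by showing that bacterial 16S rRNA, relative to a host reference, exceeds uninfected levels.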